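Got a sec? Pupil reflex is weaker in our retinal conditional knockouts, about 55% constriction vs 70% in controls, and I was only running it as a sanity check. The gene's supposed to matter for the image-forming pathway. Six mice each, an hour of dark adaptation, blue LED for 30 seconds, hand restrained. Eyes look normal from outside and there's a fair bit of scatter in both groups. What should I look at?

Look first at whether the difference is real, since 15 points with six mice each and that scatter could be noise. Have the videos remeasured blind, plot one value per mouse, and get a confidence interval. Compare absolute pupil sizes too, because a smaller baseline lowers percent constriction.

I'd consider the causes in this order:

- Handling or light delivery may vary, as stress dilates pupils and head angle changes the dose. Habituate for three to five days, fix the LED position, and retest with genotypes interleaved at the same time of day, averaging three sessions.
- Your deletion may weaken rod and cone input, which also drives the reflex and would fit an image-forming role. Expect the largest deficit in dim light, and follow up with an ERG.
- Your Cre may reach melanopsin ganglion cells, as many retinal drivers do. Expect poor sustained constriction in bright blue light, and check reporter overlap and melanopsin cell counts in flat mounts. Even cells called negative for your gene may express a little and need it to work properly, so if the deficit holds and Cre reaches them, check for the transcript by in situ hybridization in controls, even if counts are normal.

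One repeat separates these best: test three or four intensities a log unit apart, filming under infrared until a minute after light off. Aim for 10 to 12 mice per group and include Cre-only animals. If constriction is weak throughout, topical carbachol will test the iris itself. If the curves overlap, carry on with your main experiments.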